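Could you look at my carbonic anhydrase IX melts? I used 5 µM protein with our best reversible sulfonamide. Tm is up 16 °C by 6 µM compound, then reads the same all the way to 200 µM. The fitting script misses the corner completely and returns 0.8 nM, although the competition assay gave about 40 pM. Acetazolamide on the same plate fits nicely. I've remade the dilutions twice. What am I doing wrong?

Probably nothing. The corner is where compound has saturated your 5 µM protein. Your script expects Tm to keep climbing, but picomolar sulfonamides can plateau there, possibly because they dissociate too slowly to equilibrate. Fitting that plateau makes binding look too weak, so disregard the 0.8 nM.

Check your active protein concentration and add points between 2.5 and 10 µM. With unfolding parameters and binding enthalpy fixed, make a ligand depletion model pass through the ligand-free Tm and first saturated point, leaving the plateau unfitted.

This fix is empirical, so repeat at pH 5, where binding is weaker, using unfolding parameters for that pH. Convert both results using the pKa values of the sulfonamide (pKs) and zinc-bound water (pKz):

Intrinsic Kd = observed Kd / [(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))]

Agreement within about twofold supports the estimate.

Poor solubility is less likely, but spin a 200 µM sample in assay buffer and measure the supernatant by HPLC or UV. If little has dissolved, fit only the soluble range. Check too that your analysis window covers the whole transition.

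Report the estimate alongside the 40 pM, provided that value holds with overnight incubation. A competitor chase would test for slow dissociation.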